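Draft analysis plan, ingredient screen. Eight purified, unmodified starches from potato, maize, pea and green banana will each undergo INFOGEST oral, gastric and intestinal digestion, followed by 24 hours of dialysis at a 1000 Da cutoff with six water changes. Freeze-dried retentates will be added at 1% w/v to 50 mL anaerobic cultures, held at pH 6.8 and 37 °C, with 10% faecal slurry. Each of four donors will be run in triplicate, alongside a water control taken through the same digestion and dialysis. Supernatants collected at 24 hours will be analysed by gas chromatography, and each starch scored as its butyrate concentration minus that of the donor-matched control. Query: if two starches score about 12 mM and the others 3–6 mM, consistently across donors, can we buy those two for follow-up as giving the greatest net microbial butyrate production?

The reading would fail if butyrate could arise without microbial fermentation, or if something accompanying the starches determined their order. Pancreatin carries esterases as well as amylase, and these could release butyrate from a chemically esterified substrate. These starches are purified and unmodified, however, so there is no meaningful source of preformed butyrate. Butyrate introduced with the slurry, or made from its residual substrate, is covered by the donor-matched control.

Digestive enzymes and some bile will remain behind a 1000 Da membrane. The proteins are fermentable and bile can inhibit bacteria, and their share of each retentate will vary with how much starch survives. The water control therefore cannot match every sample exactly. Yet the same value is subtracted from all starches within a donor, so it cannot change their order. The background is also most concentrated in the starch-poor retentates, making protein fermentation a poor explanation for two starch-specific high scores. Bile could depress the lowest scores somewhat, but that would chiefly accompany a real shortage of resistant starch.

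Retained amylase may continue working during dialysis, but raw resistant granules are attacked slowly and every sample receives the same treatment. Acidification cannot favour particular cultures because pH is held at 6.8. The size of the result is also plausible: 1% starch supplies at most about 62 mM glucose units, ample for 12 mM butyrate. A slower starch might catch up later, but the stated endpoint is 24 hours, and a gap of at least twofold across four donors is persuasive for a screen.

One limit does matter for purchasing. Equal retentate doses remove differences in how much of each ingredient survives digestion, so the ranking per gram purchased could differ. Recording dry retentate yields during the existing weighing step allows that conversion at almost no cost.

With that result, the two starches can be bought with good confidence, described as giving the greatest net microbial butyrate production at 24 hours per gram of retentate.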